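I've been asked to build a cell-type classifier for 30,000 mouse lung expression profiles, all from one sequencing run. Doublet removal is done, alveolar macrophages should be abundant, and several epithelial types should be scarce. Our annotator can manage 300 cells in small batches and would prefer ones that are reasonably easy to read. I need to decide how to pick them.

Differences between sequencing runs would be the usual worry, but there is only one run.

The preference for readable cells needs more thought, because it nudges me toward examples that are somewhat hard but never very hard. Any rule like that shuts out the far end of the difficulty scale on every pass, and samples the remainder narrowly too. Even a blind draw lands in the hardest quarter one time in four.

For me, "somewhat hard" would mean cells near the 75th entropy percentile. My scarce epithelial types and awkward boundaries probably sit above that, although the explanation is unconfirmed. The outcome on cleaned data is clearer: such a band trains a worse classifier than random picks. I'd be buying easier sessions with accuracy.

So I won't split the difference. I'll choose about 20 starting cells by cycling through the expected types, taking the remaining cell with the highest mean marker expression each time. I'll fit a random forest on 20 principal components, send the annotator the ten highest-entropy cells, and retrain until we reach 300. Artifacts get their own treatment: the filter has gone first, and the annotator can veto any individual cell that still looks suspect.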